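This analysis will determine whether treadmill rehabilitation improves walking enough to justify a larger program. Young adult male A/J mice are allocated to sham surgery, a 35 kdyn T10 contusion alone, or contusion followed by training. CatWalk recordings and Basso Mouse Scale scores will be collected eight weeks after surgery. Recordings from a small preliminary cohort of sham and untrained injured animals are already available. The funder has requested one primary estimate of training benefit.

The conventional endpoint would be recovery of the regularity index toward 95–100%. That target is unsuitable because uninjured A/J mice score around 50% and also have abnormal print positions. Mild contusion may barely move either measure, so even effective training could appear useless. We will assess benefit on an outcome that registers the injury.

1. The primary outcome will be girdle support, calculated as 100 × time standing on only the two forepaws or only the two hindpaws / total time analyzed. The percentage of time on all four paws will be secondary. These outcomes can reflect altered weight distribution even when step order is already irregular.

2. Before unblinding the main cohort, we will check that these measures separate the preliminary groups, and demote any that do not. Evidence for this ranking is narrow and needs local confirmation.

3. We will check group sizes against n ≈ 16 × (SD/difference)², which gives 80% power at two-sided α = 0.05. The SD will come from the preliminary cohort, and the difference will be the smallest worthwhile training effect.

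4. Each mouse will contribute the mean of at least three uninterrupted crossings. Animals without plantar stepping cannot provide valid gait data and will be reported by group.

5. We will first compare untrained injured mice with concurrent shams to establish the deficit and its direction. The trained versus untrained difference, with its 95% confidence interval, will be the requested estimate. Tests will be two-sided, and benefit will mean movement toward the A/J sham value.

6. We will repeat both comparisons with speed as a covariate, because slower walking increases multi-paw support and training may change pace.

7. We will check the findings against Basso scores. If an open-field deficit persists without a gait difference between shams and untrained injured mice, we will treat the gait endpoint as probably insensitive and draw no conclusion about training from it.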